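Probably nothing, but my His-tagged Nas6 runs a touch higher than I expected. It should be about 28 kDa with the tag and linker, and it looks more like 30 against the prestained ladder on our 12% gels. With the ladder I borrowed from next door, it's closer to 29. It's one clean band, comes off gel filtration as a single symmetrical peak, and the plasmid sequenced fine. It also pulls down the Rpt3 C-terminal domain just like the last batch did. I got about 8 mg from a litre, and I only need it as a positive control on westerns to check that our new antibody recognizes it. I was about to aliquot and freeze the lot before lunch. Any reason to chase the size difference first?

No, go ahead and freeze it. A difference of 1 to 2 kDa is well within the accuracy of SDS-PAGE, especially with prestained markers, and your two ladders already disagree by about that much. The correct sequence, single band, symmetrical peak and Rpt3 binding all say you have the right protein in good shape.

Since it's for westerns, make some small aliquots already diluted in sample buffer and snap-freeze the rest as concentrated stock. Try about 1, 5 and 25 ng for the first antibody test, as a Coomassie-sized load will swamp the blot. Expect it to run slightly above endogenous Nas6 because of the tag and linker.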